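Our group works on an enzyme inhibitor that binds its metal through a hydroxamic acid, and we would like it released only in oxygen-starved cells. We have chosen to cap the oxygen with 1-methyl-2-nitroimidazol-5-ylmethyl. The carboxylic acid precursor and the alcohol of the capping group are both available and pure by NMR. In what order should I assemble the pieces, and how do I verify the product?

The cap should go on after the hydroxamic acid exists. Coupling a ready-capped hydroxylamine looks attractive because it guarantees the oxygen linkage, but that particular reagent decomposes. Direct alkylation favors oxygen well enough, giving roughly 70–85%, provided other nucleophilic nitrogens are blocked.

Begin by Boc-protecting any amine or indole nitrogens. Give the acid an hour with 1.5 equivalents of carbonyldiimidazole in dry THF, followed by 18 hours with 2 equivalents of hydroxylamine hydrochloride, all at room temperature. Meanwhile, turn your alcohol into the chloride, a potent alkylator requiring careful containment.

Deprotonate the isolated hydroxamic acid with 1.0–1.1 equivalents of NaH in dry DMF (−5 °C, 20 minutes). Introduce an equal amount of chloride and leave it for 18 hours at room temperature. Thermal runaway is possible, so use small, unheated batches. Finish with TFA and triisopropylsilane in dichloromethane, then preparative HPLC.

Alkylation adds 139 Da at either nitrogen or oxygen, so verify the linkage through carbon NMR and loss of the ferric chloride color. Experience is limited to one scaffold, so try yours on a little material first.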